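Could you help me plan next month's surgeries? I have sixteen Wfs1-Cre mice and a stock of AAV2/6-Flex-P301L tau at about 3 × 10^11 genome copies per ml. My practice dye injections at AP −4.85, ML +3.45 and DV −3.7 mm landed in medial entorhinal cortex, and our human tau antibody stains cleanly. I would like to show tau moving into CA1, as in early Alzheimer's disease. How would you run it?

Raise your needle to DV −3.3 mm. At your AP and ML, that depth should put tau in CA1 stratum lacunosum, CA1 pyramidal cells and the subiculum, with little in the dentate gyrus. Your current −3.7 favors dentate spread with weaker CA1 labeling. Although Wfs1 neurons are known for projecting to CA1, the Cre line does not secure that destination by itself.

1. Set aside some mice for a Cre-dependent reporter at both depths. Co-stain for Wfs1 and reelin, and check whether axons terminate in CA1 stratum lacunosum or the dentate molecular layer. Support for the depth effect is limited, and no sharp boundary is known, so confirm it on your rig.

2. Inject 700 nl of your tau stock at the confirmed dorsal site. Recalibrate if you change age, volume or serotype.

3. Collect a few brains at one week, when tau should still be largely restricted to entorhinal neurons. Collect the rest at four weeks.

4. Have a colleague who cannot see the hippocampal results map the center and ventral extent of every injection and call it dorsal or ventral. Keep those groups apart, since averaging in deep placements could hide CA1 selectivity.

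5. Stain serial sagittal sections from about 0.9 to 3.2 mm lateral. In both CA1 and dentate, count somata with human tau signal at least twice that of negative neurons in the same image, and divide by subfield area.

6. For each mouse, subtract dentate density from CA1 density. Expect a positive value for dorsal placements and, less confidently, a negative one for any that ran deep.

7. Run in situ hybridization for transgene RNA, because CA1 neurons also express Wfs1 and could activate stray virus. After dorsal injection, only a small minority of tau-positive CA1 cells should carry it. The dentate lacks Wfs1, so tau in its somata supports transfer.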